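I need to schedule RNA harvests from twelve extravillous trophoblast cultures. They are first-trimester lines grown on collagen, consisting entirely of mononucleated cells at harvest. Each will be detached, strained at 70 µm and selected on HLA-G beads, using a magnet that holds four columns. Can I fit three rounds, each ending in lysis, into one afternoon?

I'm relying on one marker again, which can mislead when the starting mixture contains something else that it retains. With digested villi, that something is multinucleated syncytiotrophoblast fragments. They follow the beads, probably through weak HLA-G positivity, and inflate hormone transcripts unless they are separated by size under a microscope. Twelve sessions of picking would wreck my timetable.

But syncytial fragments need a syncytium to break off from, and these cultures contain only mononucleated cells. I can book the afternoon as usual. I'll run three rounds of four, spreading experimental groups across rounds, then pellet each eluate at 300 × g for 5 minutes, wash in cold PBS and lyse straight away.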